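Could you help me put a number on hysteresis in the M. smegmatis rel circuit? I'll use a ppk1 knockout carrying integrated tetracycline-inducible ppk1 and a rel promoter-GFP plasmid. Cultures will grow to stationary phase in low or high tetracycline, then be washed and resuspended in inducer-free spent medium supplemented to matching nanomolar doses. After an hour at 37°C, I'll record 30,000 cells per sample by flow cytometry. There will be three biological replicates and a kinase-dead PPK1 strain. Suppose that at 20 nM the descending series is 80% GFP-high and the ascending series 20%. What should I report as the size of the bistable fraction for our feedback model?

I'm tempted to subtract 20% from 80%, but that measures bistability only if both populations have had time to settle at 20 nM. So I need to compare the hour with how quickly a cell can lose its starting state.

Free tetracycline should leave in roughly minutes to tens of minutes. PPK1, polyphosphate and the downstream signal then have to decay, and finally so does GFP. Ordinary GFP lasts roughly a day or more and is cleared mainly by growth. Even with a doubling time of about three hours, an hour would dilute it by only a fifth. In spent medium there is almost no division, so I'd expect a loss of a few percent, whereas crossing the gate probably takes a severalfold drop. A cell whose promoter shut off immediately would still score high. The ascending cells lag too, since starved cells must make PPK1, activate the cascade, and then synthesize and mature GFP.

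A circuit with no feedback could therefore give 80% versus 20%. The kinase-dead strain won't expose this, because it should never build up the induced GFP pool.

I wouldn't report a bistable fraction from these data. I'd report a 60 percentage point history-dependent difference at one hour, most likely dominated by GFP carryover and slow induction. To test bistability, I'd use a destabilized reporter or single-cell rel transcript measurements, and follow both series at 20 nM for a day or more, alongside a zero-inducer washout and ideally a feedback-broken strain. Only a gap that levels off and persists well beyond their relaxation times belongs in your model.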